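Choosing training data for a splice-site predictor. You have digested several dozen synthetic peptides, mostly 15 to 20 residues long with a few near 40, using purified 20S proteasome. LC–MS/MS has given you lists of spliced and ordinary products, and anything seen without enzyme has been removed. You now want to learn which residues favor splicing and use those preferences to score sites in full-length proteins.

Most people would first train on every spliced identification. That model would partly learn where the synthetic peptides happened to stop. Products containing a substrate end are about half spliced, compared with roughly 13% of internal products. Short substrates therefore tend to show more splicing, although they allow fewer pairings.

To fix the training set, first search the undigested stocks for synthesis errors, especially deletions, and drop products sharing their junctions. The proteasome can trim these impurities into false splice products that never appear without enzyme. Verify influential products with independently synthesized substrate.

Next, mark a product as terminal if it contains the substrate's first or last residue in either splice partner. Set ambiguous mappings aside. Derive both the residue preferences and the baseline spliced fraction from internal products alone.

Expect to lose around two thirds of your spliced identifications. If too few remain, digest more long substrates, sampling at about two hours. Evidence that the internal fraction carries over to proteins is thin, so test the predictor on a protein digest.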